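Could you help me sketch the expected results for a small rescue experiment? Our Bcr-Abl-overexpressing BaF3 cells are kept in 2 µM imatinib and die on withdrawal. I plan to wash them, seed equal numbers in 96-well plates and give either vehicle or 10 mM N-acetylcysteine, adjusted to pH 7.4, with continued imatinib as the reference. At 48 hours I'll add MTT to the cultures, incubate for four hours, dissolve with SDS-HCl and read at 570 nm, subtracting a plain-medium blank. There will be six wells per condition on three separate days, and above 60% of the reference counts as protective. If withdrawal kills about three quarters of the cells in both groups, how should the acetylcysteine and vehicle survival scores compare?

Equal killing should give equal scores only if the living cells are the sole source of formazan. MTT responds to reducing power, and N-acetylcysteine is a free thiol that can reduce it without any cells present. You are adding MTT directly to the treated cultures, so the two will sit together for four hours. Adjusting the pH prevents acid stress but leaves this chemistry intact, and SDS-HCl dissolves the resulting formazan along with the cellular product. A plain-medium blank won't subtract it.

The question is whether there would be enough to matter. If vehicle wells read about 25% of the reference, a background worth another 35% would reach your threshold. Some acetylcysteine will oxidize over 48 hours, but you start with 10 mM against roughly 1 mM MTT in a typical protocol, and only a fraction of that MTT needs converting to give a strong signal. Even a modest amount of surviving thiol could therefore rival the cells. The exact contribution depends on your medium and cell density, but it would recur on all three days and look like a reproducible rescue.

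With three quarters of the cells killed in both groups, I would expect vehicle to score roughly 25%, or lower if the survivors also divide less, and acetylcysteine to score substantially higher, quite possibly above 60%, despite providing no protection. Before running the experiment, incubate cell-free medium with and without 10 mM acetylcysteine for 48 hours and take it through the whole MTT procedure to measure that background. For the experiment itself, spin down and wash all groups into acetylcysteine-free medium before adding MTT, taking care not to lose these suspension cells, and include treatment-matched blanks. Better still, base the protection call on live-cell counts by trypan blue or flow cytometry, which should show about equal survival under your assumption.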